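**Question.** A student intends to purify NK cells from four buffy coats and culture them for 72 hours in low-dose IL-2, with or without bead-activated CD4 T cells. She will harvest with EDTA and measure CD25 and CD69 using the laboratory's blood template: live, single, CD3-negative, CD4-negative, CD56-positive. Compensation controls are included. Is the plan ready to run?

**Model answer.** A definition established in one kind of sample is being applied to another. A marker is only known to be exclusive where someone has looked, and elsewhere it may pick out additional cells. Beads meant to capture astrocytes from young mouse brain, for instance, also collect myelin-lineage cells, probably because these share the target antigen.

Her template treats every CD3- or CD4-bearing event as a T cell. Any NK cells caught by that rule will vanish from the mixed wells. They are probably those that touched T cells, so she risks underestimating activation.

The plan therefore needs amending, because NK cells can take up CD3 from activated T cells and also stain weakly for CD4. After checking purity, she should label the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and only then mix. Leaving the FITC channel free of antibodies, she should gate on live CFSE-positive singlets, confirm CD56, and retain CD3-positive and CD4-dim events.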